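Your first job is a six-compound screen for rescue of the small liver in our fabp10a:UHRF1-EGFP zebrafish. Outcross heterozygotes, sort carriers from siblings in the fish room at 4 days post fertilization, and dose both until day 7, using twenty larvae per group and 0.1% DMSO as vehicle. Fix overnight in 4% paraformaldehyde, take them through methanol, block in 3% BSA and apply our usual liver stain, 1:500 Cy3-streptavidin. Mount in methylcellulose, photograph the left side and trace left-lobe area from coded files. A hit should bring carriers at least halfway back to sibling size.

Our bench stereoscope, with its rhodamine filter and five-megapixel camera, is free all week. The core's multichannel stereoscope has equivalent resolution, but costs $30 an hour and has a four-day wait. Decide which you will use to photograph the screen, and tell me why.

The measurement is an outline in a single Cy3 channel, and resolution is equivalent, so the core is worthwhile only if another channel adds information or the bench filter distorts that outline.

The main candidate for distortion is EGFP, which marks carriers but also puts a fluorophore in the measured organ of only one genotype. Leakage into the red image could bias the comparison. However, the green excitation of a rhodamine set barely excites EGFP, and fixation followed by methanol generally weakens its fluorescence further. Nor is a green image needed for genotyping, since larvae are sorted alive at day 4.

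What remains is whether the red outline means the same thing in both genotypes. Streptavidin binds endogenous biotin, so it reports a property of the hepatocytes, and those are the very cells the transgene disturbs. A stain that works in normal larvae could therefore miss abnormal liver.

That is only a possibility as far as argument goes. The outcome has been observed experimentally in this particular model, though the data are sparse: UHRF1 livers stain at day 5 but lose the signal by day 7, while remaining visible by EGFP. Siblings keep staining. Loss of hepatocyte function is the suspected cause. Viewing a few day 7 carriers in both channels would reveal the problem as green liver without red, whereas the bench instrument would make an existing liver look tiny or absent.

The screen should be photographed on the core stereoscope, tracing carriers by EGFP and siblings by Cy3. Booking when dosing starts lets treatment and staining absorb the four-day wait. Because the groups will use different labels, some day 5 carriers should be traced in both channels to confirm that the areas agree. Those larvae will also show whether EGFP survives the methanol well enough, with anti-GFP staining used if it does not.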